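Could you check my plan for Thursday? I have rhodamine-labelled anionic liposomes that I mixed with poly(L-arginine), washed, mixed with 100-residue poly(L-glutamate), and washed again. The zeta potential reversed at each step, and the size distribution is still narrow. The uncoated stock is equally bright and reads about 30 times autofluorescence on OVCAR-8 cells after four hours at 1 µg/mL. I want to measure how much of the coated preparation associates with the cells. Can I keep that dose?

Yes, keep 1 µg/mL and the four-hour incubation. Poly(L-glutamate) calls for extra material when its chains are anchored by one end at high density, where they probably form a brush that keeps the liposome from touching the cell. You adsorbed yours onto poly(L-arginine), and the charge reversals support that both layers went on. Chains deposited this way lie in loops and flat stretches, and they tend to increase association, perhaps tenfold, although the gain may differ in your cells.

1. Plate replicate wells for untreated cells, uncoated liposomes and coated liposomes.
2. Give both preparations at the same lipid concentration, then incubate and wash as usual.
3. Set the detector gain on the brightest wells so that they stay on scale, and read every well at that setting.
4. Subtract the untreated reading from the others, and divide the coated value by the uncoated one.

Your particles are equally bright, so that ratio needs no further correction. Report it as association, since it counts both bound and internalized liposomes. A batch of your normal size will do.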